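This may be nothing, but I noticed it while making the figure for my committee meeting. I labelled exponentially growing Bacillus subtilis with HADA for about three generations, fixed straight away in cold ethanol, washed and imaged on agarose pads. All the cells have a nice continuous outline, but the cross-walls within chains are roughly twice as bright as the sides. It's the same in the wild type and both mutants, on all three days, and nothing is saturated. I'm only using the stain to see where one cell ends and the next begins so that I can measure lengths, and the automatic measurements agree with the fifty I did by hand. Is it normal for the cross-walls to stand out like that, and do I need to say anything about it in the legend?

Yes, that's normal. A cross-wall holds the wall material for two future poles, and you see it edge-on, so more labelled peptidoglycan contributes to each pixel. Septa are also very active sites of HADA incorporation. Roughly double the brightness is unsurprising, and since your automatic and manual lengths agree, you can go ahead with the figure.

The legend needs no explanation, though a line helps orient the reader: "Cells were labelled with HADA for approximately three generations and fixed in ethanol. Septa appear as bright transverse bands and were used to define cell boundaries."

Put the fifty-cell check in the methods, along with whether a cell with an incomplete septum counted as one or two, since your committee may ask.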